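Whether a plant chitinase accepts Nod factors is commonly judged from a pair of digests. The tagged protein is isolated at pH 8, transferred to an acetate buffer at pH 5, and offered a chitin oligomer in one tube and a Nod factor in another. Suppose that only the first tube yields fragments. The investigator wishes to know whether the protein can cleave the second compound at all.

Fragments appear only if three things hold: the protein can cut the substrate, enough of it survives preparation, and the buffer permits a detectable rate. Their absence disproves the first only when the other two are secure. The chitin tube cannot secure them, since conditions adequate for one substrate may be inadequate for another.

Each remaining requirement therefore suggests a step. Proteins often lose solubility near their isoelectric point, so lyse cold well away from it, at pH 7.5 for a pI near 9. Activity may decay after elution, so add an equal volume of glycerol at once and adjust to pH 7.0 with 500 mM sodium acetate, pH 4.0. Dialysis costs time, so reduce imidazole by strong dilution into the reaction. Acidity may suppress cleavage, so incubate fresh enzyme at 0.25 µg/mL with 60 µM Nod factor in pH 7.0 phosphate for 12 hours at 37 °C, alongside an empty-vector preparation.

Apply everything together, as the critical change is unidentified. The evidence covers a single enzyme, and relatives work at pH 5, so follow another negative with a pH series.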